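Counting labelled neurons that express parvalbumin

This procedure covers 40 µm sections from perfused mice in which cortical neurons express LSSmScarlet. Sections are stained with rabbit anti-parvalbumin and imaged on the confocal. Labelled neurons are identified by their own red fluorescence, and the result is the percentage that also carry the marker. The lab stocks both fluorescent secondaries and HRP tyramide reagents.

1. Omit the hydrogen peroxide block. Even 0.3% for 15 minutes at room temperature can quench LSSmScarlet completely, including its acid-resistant variants. Partial quenching skews counts towards bright neurons.
2. Wash three times for 5 minutes in PBS, block for an hour in 5% normal serum with 0.3% Triton X-100, and apply the primary. Use a far-red conjugated secondary, because it requires no peroxide.
3. If amplification is essential, pilot tyramide unblocked. Include a section without HRP conjugate to reveal endogenous activity, which good perfusion reduces.
4. Develop briefly, because tyramide buffer contains about 0.0015–0.003% peroxide and no safe dose is established.
5. If background forces a block, image the reporter beforehand and register the images, or use a validated non-rabbit antibody against it. Native fluorescence is unreliable afterwards.
6. Before staining the series, image the same cells before and after the full protocol at identical settings, with a buffer-only control for handling losses. Calculate retention as (after − background)/(before − background). Recount the dim neurons, since they disappear first.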